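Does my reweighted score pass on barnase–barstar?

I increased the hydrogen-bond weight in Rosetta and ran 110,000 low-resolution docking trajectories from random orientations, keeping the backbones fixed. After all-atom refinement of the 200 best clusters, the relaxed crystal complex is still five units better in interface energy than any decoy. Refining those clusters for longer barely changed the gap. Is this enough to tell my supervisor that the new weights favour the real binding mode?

Not yet. You gave the native its funnel, while rivals had to be found by luck. Short trajectories can miss deeper funnels entirely, and longer refinement of existing clusters will not reach them.

Switch to low-resolution, rigid-body replica exchange with unbiased moves. Use three temperatures, from mostly bound to mostly unbound, with about 25% swap acceptance. Restrain centre separation beyond the sum of the partners' largest radii plus 8 Å. Run four independent simulations of five million steps, swapping and saving every 1,000, with the contact reward capped at −10 in two.

Remove the hottest level and interchain scores above +10, then refine every remaining pose. Plot interface energy against interface RMSD alongside 1,000 identical refinements of the same monomers in the crystal arrangement.

A clearly deeper false basin fails the weights. If replicas repeatedly bind and unbind, the runs populate the same regions, and the native remains clearly lowest, report a pass. Keep it provisional, since coarse scoring can hide all-atom minima. Otherwise, report an inconclusive result.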